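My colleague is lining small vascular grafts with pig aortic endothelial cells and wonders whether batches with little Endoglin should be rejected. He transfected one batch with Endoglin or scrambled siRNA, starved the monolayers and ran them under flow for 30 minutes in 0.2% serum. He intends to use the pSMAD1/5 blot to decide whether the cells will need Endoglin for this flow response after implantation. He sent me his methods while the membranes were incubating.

I told him that this blot cannot settle the matter, because an implanted graft sits continuously in blood rich in BMP9. The concentration in medium is the serum fraction times that in whole serum, roughly 0.5–15 ng/mL. His medium therefore offers 1–30 pg/mL to a receptor, ALK1, that is half-activated near 50 pg/mL. At 20% serum it would offer 100–3,000 pg/mL. A protein that helps gather ligand can seem vital in the first medium and dispensable in the second.

I recommended the following repeat, in which the first and third steps matter most.

1. Grow both groups to confluence in M199 with 20% fetal calf serum, endothelial growth supplement and heparin. Keep flow and static slides in it, without starvation. Spike spare cultures with BMP9 to see whether this lot already saturates the signal.
2. Use 1 and 30 dyn/cm². Approach long high-shear runs through an hour at 2.5, then 30 minutes each at 5, 10 and 20 dyn/cm².
3. Collect separate slides at 30 minutes and 24 hours, comparing knockdown with scrambled cells in each condition.
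4. Retain a side arm given four hours without serum or supplement, then 30 minutes of shear in 0.2% serum. Run it with and without added BMP9, since serum changes many things at once.
5. Duplicate the long runs in medium pretreated for 30 minutes with 50 ng/mL ALK1-Fc. Trapping BMP9 and BMP10 should remove any excess signal that they drive.
6. Support the blots with ID3 and EDN1 transcripts. At 24 hours, look for aligned high-shear controls with more KLF2 and less pSMAD1/5 than low-shear controls.

In human umbilical vein cells, rich medium erases the early knockdown defect, and by a day knockdown raises pSMAD1/5. That pattern is unconfirmed in vessels, and pig cells need their own test. He should claim a requirement only if a deficit persists in 20% serum.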